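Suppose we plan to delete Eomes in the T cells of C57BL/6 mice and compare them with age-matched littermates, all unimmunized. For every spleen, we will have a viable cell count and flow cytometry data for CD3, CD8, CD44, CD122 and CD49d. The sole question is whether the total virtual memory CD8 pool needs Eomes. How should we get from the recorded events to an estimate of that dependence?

Start with what the cytometer samples. If a spleen contains S live cells, of which V are virtual memory cells, a randomly sampled live cell has probability V/S of belonging to that pool. When n of L live singlet events land in the gate, our estimate is V = S × n/L.

Those n events include Ly49+ and Ly49− cells. Writing f for the Ly49+ share, a spleen holds V × f of the former and V × (1 − f) of the latter. Between a knockout and a control, it follows that:

Ly49− fold change = total fold change × (1 − f in the knockout)/(1 − f in the control).

This shows when an undivided gate misleads. If age or genotype shifts f, as deleting T-bet in mature T cells does, the total fold change cannot be assigned to either fraction. Findings on this are mixed across labs, so anyone making such a claim should stain for Ly49 and check the comparison with and without those cells.

Our question, however, concerns the whole pool's need for Eomes. Adding the fractions gives V × f + V × (1 − f) = V, so f drops out of the quantity we want. Both fractions also require Eomes, so neither is an independent population masking the loss of the other. The standard gate measures the right thing.

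The procedure is therefore the usual one. Count viable cells from each spleen, and stain both genotypes with the same panel. Gate live singlets, then CD3+ CD8+ cells, then CD44hi CD122hi CD49dlo cells, keeping the boundaries consistent. Record the frequency among CD8 T cells and calculate V for each mouse. Divide the knockout mean by the control mean, and report that ratio from the unsplit gate with its confidence interval.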